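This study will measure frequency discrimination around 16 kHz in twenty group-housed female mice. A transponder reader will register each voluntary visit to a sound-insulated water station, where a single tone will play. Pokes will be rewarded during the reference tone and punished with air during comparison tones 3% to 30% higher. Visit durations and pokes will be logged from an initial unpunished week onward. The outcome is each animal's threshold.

Trial eligibility will be settled before sensitivity is calculated. Momentary entries often reflect no apparent intention to drink, and treating them as withheld responses raises false alarms and biases thresholds upward.

Durations from the unpunished week will be plotted by response. The cutoff will cover the early peak in which pokes are almost absent, and will not be borrowed from other apparatus. Without a distinct peak, no exclusion will occur. Shorter visits will be removed irrespective of tone or poking, while longer pokeless visits will be retained.

Withholding rates, (pokeless visits + 0.5)/(visits + 1), will give H for each comparison tone and F for the reference on matching days. Each animal's threshold will be the difference at which d′ = z(H) − z(F) equals 1, where z is the standard normal quantile.

Because rapid departure can itself be avoidance, results will appear with and without exclusion, together with the fraction removed per tone. The size of the correction is poorly established, so adjacent cutoffs will also be examined.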